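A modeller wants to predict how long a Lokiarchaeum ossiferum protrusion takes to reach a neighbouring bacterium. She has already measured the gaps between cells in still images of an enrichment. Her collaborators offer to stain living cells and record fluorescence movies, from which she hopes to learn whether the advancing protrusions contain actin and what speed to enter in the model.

Signal requires a probe to enter the cell and bind its divergent actin, and success in eukaryotes guarantees neither. FastAct_X and SiR-actin scarcely stain this species, so locate actin with original FastAct, diluted 1:1,000 and incubated anaerobically for at least three hours.

A stained protrusion then lengthens by ΔL = r × v × Δt, where v is native speed and r is the stain's effect, roughly one half on sparse evidence. Predicted travel times would therefore about double. Measure v = ΔL/Δt in unstained cells by phase contrast, and divide each gap by that.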